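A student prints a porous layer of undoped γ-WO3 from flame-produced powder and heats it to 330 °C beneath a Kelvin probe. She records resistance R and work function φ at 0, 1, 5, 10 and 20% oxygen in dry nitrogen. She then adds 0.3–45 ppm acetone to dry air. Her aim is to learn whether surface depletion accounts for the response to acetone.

Question 1. Does using dry gas make her oxygen series a valid measure of band bending?

It does not. Since Δφ = qΔVs + Δχ + Δ(Ec − EF), calibration requires constant affinity and bulk Fermi position. Her material can show a non-monotonic relation between R and φ, possibly because oxygen molecules modify surface dipoles. Support for this is limited, and the mechanism remains unproven.

Question 2. How should she decide whether to use that series?

She should repeat it in reverse and confirm that each signal rises reversibly with oxygen, with ln R linear in φ. Otherwise, she should present it unfitted. Any imposed line would assign acetone's effects according to which oxygen points she happened to include.

Question 3. What can she learn if it fails?

Her acetone series holds oxygen constant and may still obey ln(R/R_air) = Δφ/(mkT), making its slope the more informative one. A work function drop of roughly 120 meV per tenfold resistance drop means m is near one, as expected for depletion control. She still cannot claim constant affinity, because a dipole change proportional to band bending also preserves linearity.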